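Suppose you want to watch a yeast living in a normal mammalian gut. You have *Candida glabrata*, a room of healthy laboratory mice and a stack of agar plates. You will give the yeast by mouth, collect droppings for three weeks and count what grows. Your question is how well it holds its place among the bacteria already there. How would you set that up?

You may be tempted to put antibiotics in the bottle. You would get more colonies, but you would have disrupted the very competition you came to study.

So try ordinary water and chow first. Take several cages of eight-week-old female C57BL/6J mice, gavage 10⁸ wild-type cells once, and keep saline controls apart. Follow the stool, then plate the cecum on day 21.

What should you expect? Possibly about a thousand colony-forming units per gram of cecum, and possibly nothing. Our evidence for three-week carriage comes from a single facility. In other hands, a similar dose can vanish in under a week, and we don't know why. That is why your first run is a pilot.

Make sure you could see success. Homogenize 50 milligrams in one milliliter and plate a tenth, undiluted. Each colony represents 200 per gram, so a carrier gives you about five colonies. Spread extra plates.

If most mice level off and stay positive, with clean controls, you have a model. If they don't, check that your inoculum was alive and your assay sensitive enough, and be willing to believe they cleared it.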